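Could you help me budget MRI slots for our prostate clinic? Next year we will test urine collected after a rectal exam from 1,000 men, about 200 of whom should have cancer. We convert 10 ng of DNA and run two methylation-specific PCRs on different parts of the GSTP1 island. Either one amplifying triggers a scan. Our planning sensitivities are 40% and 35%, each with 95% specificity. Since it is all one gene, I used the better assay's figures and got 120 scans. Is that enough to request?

Plan for about 175 scans, with room for 200. Your figure assumes that the second assay flags only men the first already found. With so little fragmented DNA, each assay draws on its own few tumor molecules, so they often flag different men, even after a rectal exam.

1. Calculate the count expected under independence, U = a + b − ab/N, where a and b are each assay's positives among N men. For cancers, this is 80 + 70 − 28 = 122.
2. Allow for shared tumor shedding by taking the larger count, M, and adding 0.7(U − M). That gives about 109.
3. Repeat for the 800 men without cancer. Each assay flags 40, so U is 78 and the forecast is about 67.

The total is 176 scans, or 200 without the discount.

The 0.7 factor rests on thin evidence and varies between assay pairs. Once early patients have diagnoses, replace it with (C − M)/(U − M), where C counts those positive by either assay. Then check that the extra cancers justify the extra unnecessary scans.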